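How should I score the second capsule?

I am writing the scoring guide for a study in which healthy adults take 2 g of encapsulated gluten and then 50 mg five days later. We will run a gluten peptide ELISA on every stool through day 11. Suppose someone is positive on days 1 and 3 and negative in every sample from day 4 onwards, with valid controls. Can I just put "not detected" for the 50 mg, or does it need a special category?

"Not detected" is right.

With doses this close, you would need a special category if the second capsule's only positives fell within about eight days of the first. Peptides from 2 g can return at around a week, even after a stretch of negative stools, and can match the levels from a new 50 mg dose. That person would be "indeterminate, possible carryover".

Your example has no positives at all after the second capsule, so there is nothing to attribute. Leftover gluten can only add positive readings, and it cannot have turned a positive into a negative. A longer gap or a repeat dose is unnecessary for scoring this person.

The result also gives you no grounds to assume that they skipped the capsule. ELISA misses a single 50 mg dose in roughly a quarter of healthy adults, so you should expect records like this one, and dropping them would push your detection rate up. Keep the participant in the denominator and score the 50 mg as not detected.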